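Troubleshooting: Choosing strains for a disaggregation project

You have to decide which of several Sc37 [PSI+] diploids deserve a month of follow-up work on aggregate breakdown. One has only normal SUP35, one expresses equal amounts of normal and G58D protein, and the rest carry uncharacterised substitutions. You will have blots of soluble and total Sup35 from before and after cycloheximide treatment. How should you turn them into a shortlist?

Shortlisting only strains that gain soluble protein can discard G58D. Wild-type Sc37 cells lose soluble Sup35 during the chase, and G58D at 1:1 removes that loss.

Check that totals hold, then calculate R = soluble after / soluble before for every strain. Use your measured wild-type R as the benchmark in place of 1. Retest anything above it with cycloheximide plus guanidine hydrochloride, starting at 3 mM, to inhibit Hsp104. A higher R that guanidine lowers is indirect evidence of enhanced disassembly. Advance those strains, including any whose soluble band never rises.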